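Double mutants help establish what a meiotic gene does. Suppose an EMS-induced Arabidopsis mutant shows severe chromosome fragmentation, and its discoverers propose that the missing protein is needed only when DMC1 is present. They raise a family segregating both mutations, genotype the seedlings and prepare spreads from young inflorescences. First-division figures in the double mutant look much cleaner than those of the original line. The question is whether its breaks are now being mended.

The decisive cells are those in which sister chromatids have separated. Earlier, a broken chromatid may pass for a whole one, probably because it is tethered to its sister. Even anaphase I can exaggerate recovery, as centromeres remain joined. The size of this error is poorly established and must be measured for each cross.

Collect at least 50 or so cells in anaphase II or early telophase II from each of the four genotypes, sampling several plants. Record fragments and bridges per cell, and express fragmented cells as a proportion of those examined in each plant. Keep separate records for metaphase I, anaphase I and metaphase II. Whole chromosomes moving unequally are normal for dmc1.

Next, count seeds per silique. The benchmark is dmc1, because even repaired univalents segregate at random.

Repair is restored only when breaks demonstrably form and late fragmentation remains close to that of dmc1. Widespread late fragmentation, with seed set like that of the original line, means repair is still defective, although some breaks may have been mended.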